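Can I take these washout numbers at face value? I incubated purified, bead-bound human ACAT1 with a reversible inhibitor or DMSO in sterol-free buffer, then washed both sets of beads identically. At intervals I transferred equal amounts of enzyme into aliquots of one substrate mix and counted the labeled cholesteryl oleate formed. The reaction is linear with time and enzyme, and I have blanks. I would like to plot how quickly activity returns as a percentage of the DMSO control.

Best answer: Yes, you can. ACAT washout curves mislead when living cells are inhibited and then pulsed with oleate. Cholesterol collects near the blocked enzyme and fuels a burst of esterification on release, so those experiments need lysates assayed in micelles with excess cholesterol.

Your enzyme was purified and inhibited in sterol-free buffer. No cholesterol could collect, and every sample then received the same substrate. Go ahead and plot 100 × (treated dpm − blank dpm) ÷ (DMSO dpm − blank dpm), pairing samples that were washed for the same length of time.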